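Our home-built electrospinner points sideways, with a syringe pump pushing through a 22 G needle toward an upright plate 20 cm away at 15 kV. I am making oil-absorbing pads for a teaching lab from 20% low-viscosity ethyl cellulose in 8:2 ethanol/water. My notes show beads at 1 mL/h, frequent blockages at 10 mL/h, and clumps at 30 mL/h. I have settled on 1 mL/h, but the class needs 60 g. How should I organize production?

Extend your screen to 150 mL/h before scheduling weeks of slow spinning. Your notes look like an approach to a ceiling, but this solution can pass through a poor middle range and become steady at 100–150 mL/h. The likely explanation is that liquid leaves the tip before it can dry there, while ethanol loss in flight precipitates the polymer before landing.

1. Put the rig in a fume hood and ground the plate, because you will release a lot of flammable vapor.
2. Point the needle downward if you can. Horizontal spinning tends to clump at intermediate rates, although it can still give uniform fibers at 150 mL/h.
3. Keep your voltage, gap, and recipe, confirming that the solvent ratio is by weight. Aim for 25 °C and 40% humidity.
4. Check that the pump sustains 150 mL/h. Back pressure may stall it beyond that.
5. Collect for ten minutes each at 1, 10, 30, 60, 100, and 150 mL/h, which uses about 60 mL altogether. Carry on even if 60 mL/h looks bad. When the cone disappears into the needle and a steady jet continues, leave it running, because that is the state you want.
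6. Vacuum-dry and weigh the samples. Calculate yield as dry mass divided by the product of feed rate, time, and polymer mass per solution volume. Some fiber will be lost to the walls.
7. Examine beads and diameters by electron microscopy, and cut fibers frozen in liquid nitrogen to see internal pores.
8. Adopt the highest rate that gives a steady jet and separate, bead-free fibers on repeated runs.

Expect roughly a hundred times your current output, as porous fibers several micrometers wide with better uniformity. They take up more oil but make weaker pads. This window has little confirmation across different rigs, so make and handle a trial pad before spinning the whole batch.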